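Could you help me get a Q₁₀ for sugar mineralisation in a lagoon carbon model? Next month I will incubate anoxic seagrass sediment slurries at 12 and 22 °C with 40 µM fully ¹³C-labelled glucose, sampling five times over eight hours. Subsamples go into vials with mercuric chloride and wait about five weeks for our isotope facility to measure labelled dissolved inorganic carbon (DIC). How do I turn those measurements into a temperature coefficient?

Freeze an unpoisoned partner for every DIC vial, so that you can check whether enough glucose disappeared to explain the labelled carbon. Even heavy mercury doses may leave cells respiring during storage. Converting a tenth of your glucose would add 24 µM labelled DIC. That flattens a slope if it happens in early vials and steepens it in late ones, and your Q₁₀ is a ratio of two slopes. Autoclaved controls cannot reveal it.

1. Test your fixation first, since no dose is known to work everywhere. Add label to poisoned water from live slurry, and compare immediate readings with readings after five weeks. If labelled DIC rises, improve fixation or shorten storage.
2. At each time, including zero, withdraw 5 ml and replace it with nitrogen. Immediately freeze 2 ml at −20 °C or colder.
3. Seal 3 ml in a nitrogen-flushed, gas-tight vial with at least 50 µl of saturated mercuric chloride, treating the waste as hazardous. Filtering both portions at 0.2 µm and refrigerating the vials are sensible but need verifying too.
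4. Measure labelled and unlabelled glucose in the frozen portions by GC–MS with salinity-matched standards.
5. Acidify each vial with 50 µl of 20% phosphoric acid and measure ¹²CO₂ and ¹³CO₂.
6. Calculate excess ¹³C as E = [DIC] × (sample ¹³C atom fraction − natural atom fraction). It should start near zero.
7. Exclude and report vials where E exceeds 6 × (initial − remaining labelled glucose) by more than the combined measurement error. Lower values are normal, because biomass and fermentation products also take carbon, so small failures can pass.
8. Regress retained values against time, correcting for withdrawals, headspace CO₂ and slurry dilution. Divide by the labelled fraction of the glucose pool.

Because your temperatures are ten degrees apart, Q₁₀ is the rate at 22 °C divided by the rate at 12 °C.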